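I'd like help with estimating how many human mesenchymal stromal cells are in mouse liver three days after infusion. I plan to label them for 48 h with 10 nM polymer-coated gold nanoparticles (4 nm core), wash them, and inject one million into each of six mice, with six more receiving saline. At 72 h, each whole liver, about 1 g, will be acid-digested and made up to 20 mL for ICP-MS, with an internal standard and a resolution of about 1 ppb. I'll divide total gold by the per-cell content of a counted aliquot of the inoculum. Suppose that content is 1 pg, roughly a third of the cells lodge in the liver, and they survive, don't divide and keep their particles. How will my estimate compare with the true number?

Your roughly 330,000 cells would carry 330 ng of gold, giving about 17 ppb in 20 mL, so 1 ppb corresponds to about 20,000 cells. Mouse cells contribute essentially no gold, and digestion makes their excess simply a matrix effect. Background would have to reach several ppb to matter, which is unlikely and would show in your saline livers. The internal standard should correct most suppression.

The acid also determines whether gold stays dissolved. Nitric acid alone can leave it undissolved or lost to surfaces, so include hydrochloric acid in the digests, standards and rinses, and treat the inoculum aliquot identically.

The coating and washes matter if they leave loose particles, which the liver would collect. Adding 10% to your signal would take about 33 ng, unlikely as carryover after thorough washing. Gold released by cells dying elsewhere could add more, but I take your survival and retention assumptions to cover the whole inoculum. In real animals that needs checking, since gold outlasts its cell.

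Under your assumptions, the estimate should be close to the true number, about 330,000 cells per liver, with analytical uncertainty of roughly 10% plus your counting error.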